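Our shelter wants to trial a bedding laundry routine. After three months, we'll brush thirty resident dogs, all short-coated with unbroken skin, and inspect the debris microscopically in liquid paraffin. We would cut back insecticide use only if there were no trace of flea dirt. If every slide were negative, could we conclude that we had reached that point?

You would be proving absence by looking, just when anything left is at its scarcest. Under those conditions a blank can mean that the target went unseen, probably because tiny pieces blend into a busy background. An odd grain of flea faeces among shed skin could do just that, so clear slides might credit the laundry with too much and end spraying early.

Wet paper uncovers such slight contamination in dogs more often than the microscope, so your conclusion needs both. Separate each dog's dry debris into two equal heaps. Scan one in paraffin at ×40. Scatter the other over white blotting paper, add three drops of water, and tap it off after ten minutes of drying. One reddish halo or characteristic particle means that your target hasn't been met. If both tests are negative throughout, report flea dirt as not detected.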